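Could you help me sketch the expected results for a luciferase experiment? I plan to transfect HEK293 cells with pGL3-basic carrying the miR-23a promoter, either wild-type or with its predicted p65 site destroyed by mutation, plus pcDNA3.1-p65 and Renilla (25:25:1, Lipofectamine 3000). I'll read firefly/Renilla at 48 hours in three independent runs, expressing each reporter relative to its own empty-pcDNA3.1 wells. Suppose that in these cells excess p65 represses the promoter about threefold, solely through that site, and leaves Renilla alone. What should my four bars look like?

Let's start with what each bar is divided by. We compare each reporter with its own empty-vector wells, so both control bars sit at 1 by definition.

Could destroying the site change basal activity? It could, but if the mutant's baseline doubled, we would double both its numerator and its denominator. We would only be misled if its signal fell close to background, hiding any repression. That is unlikely after removing a repressive site, and the raw counts will tell us.

Next, we ask what else the transfection does. Lipid and plasmid DNA can stress cells and stir endogenous NF-κB, but that would have to nearly saturate the site to mask added p65, and HEK293 cells respond weakly to transfected DNA. The CMV promoter in pcDNA3.1 can also compete for transcription factors, but equal empty vector matches that load. Your premise excludes p65 acting through the pGL3 backbone or Renilla.

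So we draw wild-type plus empty vector at 1, wild-type plus p65 at about 0.33, mutant plus empty vector at 1, and mutant plus p65 at about 1. Only the second bar drops. Any baseline difference between the promoters will show only in the firefly/Renilla ratios before rescaling.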